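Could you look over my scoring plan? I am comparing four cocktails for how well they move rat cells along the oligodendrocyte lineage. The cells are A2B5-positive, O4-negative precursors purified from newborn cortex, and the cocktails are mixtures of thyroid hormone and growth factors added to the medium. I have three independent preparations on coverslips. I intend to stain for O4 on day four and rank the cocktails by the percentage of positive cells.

Your plan is sound. O4 misleads when Sox10 is forced into adipose stromal cells, where it turns on without full conversion. That situation calls for myelin-associated glycoprotein plus morphology, after at least three to four weeks. Your cells are native precursors receiving soluble factors, so gaining O4 within days reflects ordinary lineage progression.

Stain on day four without permeabilizing, and count fields blind to treatment. Calculate 100 × O4-positive cells / intact nuclei. Compare each cocktail with base medium, treating each preparation as one replicate, and report total cell numbers alongside.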